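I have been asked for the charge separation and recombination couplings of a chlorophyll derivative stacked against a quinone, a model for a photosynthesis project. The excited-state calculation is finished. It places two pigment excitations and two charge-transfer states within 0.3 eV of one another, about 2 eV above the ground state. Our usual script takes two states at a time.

That 2 eV gap won't protect recombination, because it multiplies any error that mixing introduces into the off-diagonal charge difference. Pairwise couplings can be 30 to 100 times too large, even for fairly pure states, while separation shifts about threefold at most, either way.

I'll diagonalize the donor-minus-acceptor charge matrix over all five states, ground included, and transform the Hamiltonian into that basis. After rediagonalizing within the neutral and charge-transfer blocks, I'll read the couplings between them. Evidence across systems is mixed, so I'll add states until the values settle and compare them with our script's.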